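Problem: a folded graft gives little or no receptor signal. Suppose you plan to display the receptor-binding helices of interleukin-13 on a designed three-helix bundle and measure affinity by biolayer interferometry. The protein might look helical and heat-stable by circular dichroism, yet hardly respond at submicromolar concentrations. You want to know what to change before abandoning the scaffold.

First run interleukin-13 itself, and correct the assay if it fails. Repair any missing essential contact or interface clash. For use under reducing conditions, redesign the core.

Otherwise, look beyond the motif. A remote disulfide can strengthen apparent binding more than tenfold and beat local ones, even when the bundle already melts around 70°C. Because this is established for just one far-end pair in a designed three-helix bundle, sample several locations.

1. Build variants with one disulfide apiece, at bonding distance and clear of receptor contacts. Be sure that one joins scaffold positions at the far ends of the motif-bearing helices.
2. Purify monomers and check them on a non-reducing gel.
3. Titrate every variant alongside the parent and the cytokine. Rank by binding, since heat resistance does not ensure it.
4. If none gains, verify bond formation, then change sites or redesign.
5. If one gains, confirm its affinity in solution before reporting it. Rerank in solution if the gain goes away, and keep the tightest binder.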